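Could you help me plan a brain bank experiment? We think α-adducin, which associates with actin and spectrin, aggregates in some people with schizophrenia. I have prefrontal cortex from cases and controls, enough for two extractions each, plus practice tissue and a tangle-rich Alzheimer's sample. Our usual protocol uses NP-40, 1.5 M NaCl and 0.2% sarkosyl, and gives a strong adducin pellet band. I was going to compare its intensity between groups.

That strong band may be adducin doing its normal job on actin. Such a signal could halve even while aggregates become more common. This is not established for adducin, so spend one extraction on your usual protocol and one on this:

1. Homogenize to 10% in 50 mM HEPES, pH 7.5. Keep this buffer and 0–4 °C throughout.
2. Pellet twice from 0.5% Triton X-100 at 20,000 × g for 20 minutes.
3. Switching to 45-minute spins at 130,000 × g, pellet twice from 1.6 M sucrose with 0.5% Triton.
4. Leave for 16 hours in 1 M NaCl with DNase I (40 units/mL), MgCl₂ (20 mM) and CaCl₂ (30 mM). Pellet, then rewash without DNase.
5. Pellet twice from 0.5% sarkosyl and solubilize in 8 M urea, 1% SDS.

Most importantly, tune the washes on your practice and Alzheimer's tissue until actin is undetectable but aggregated tau persists. Expect some tau loss. Simply adding sarkosyl to your old protocol may not suffice. Base your aggregation claim on the validated fraction, scoring weak bands blind for presence.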